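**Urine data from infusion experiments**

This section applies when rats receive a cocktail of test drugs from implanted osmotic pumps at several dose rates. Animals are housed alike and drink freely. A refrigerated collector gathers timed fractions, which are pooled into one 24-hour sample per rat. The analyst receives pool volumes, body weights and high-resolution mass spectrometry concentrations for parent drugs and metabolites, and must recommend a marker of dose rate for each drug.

Analysts commonly convert the whole panel to amount excreted, which can leave most analytes tracking dose less well than before. Daily pools from similarly housed rats probably contain little correctable dilution, and losses in the collector make volume imprecise. Lipophilic compounds tend to fare worst. Even polar metabolites may deteriorate or add just a few hundredths to R². Treat concentration as the default and proceed as follows.

1. **Compare volumes across dose rates.** If treatment shifts urine output, conversion will reshape the dose response along with its noise.

2. **Multiply each concentration by its pool volume.** This supplies the competing measure. Where dosing is per kilogram and weights vary, also divide by weight so that the scales match.

3. **Remove the dose effect.** For detected results, subtract group means from log concentration and log volume, calling the remainders c and v. The residual variance of log amount equals Var(c) + Var(v) + 2Cov(c,v), so volume adds scatter unless a negative covariance outweighs it.

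4. **Find the slope of c on v.** This is the key test, because a middling R² could equally reflect differences in metabolism or assay recovery. Dilution alone produces −1, and no flow dependence produces zero. Log-scale scatter shrinks only below −0.5.

5. **Compare the two dose fits in identical animals.** Bootstrap rats within dose groups to put an interval around the change in R². Adopt amount only for a persuasive gain, since small ones can arise by chance.

6. **Review rank correlation and adjacent-group separation.** A response that levels off at high doses can spoil a fit without any help from dilution.

The expected sizes and their explanation rest on narrow evidence, so run these steps for every analyte. Do not apply the sizes to spot samples, people with varying hydration or drugs that affect the kidney. Mass balance work needs amounts however the fits compare.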